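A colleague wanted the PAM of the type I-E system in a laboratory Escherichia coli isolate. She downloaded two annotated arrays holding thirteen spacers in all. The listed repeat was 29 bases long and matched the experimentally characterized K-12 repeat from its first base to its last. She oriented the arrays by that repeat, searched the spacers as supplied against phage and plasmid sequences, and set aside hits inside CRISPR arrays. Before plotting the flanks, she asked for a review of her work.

She was right to use the spacers as supplied. Short arrays can cause trouble when degenerate outer repeats lead the array finder to report too short a repeat. The leftover bases then appear at one end of every spacer, where they add mismatches to real targets and can push the extracted flank past the PAM.

Her repeat, however, matches a characterized one over its whole length. No repeat bases are missing, so none can have been handed to the spacers. Trimming would only remove real spacer sequence and displace the flanks.

She should carry on by extending each hit to the full spacer length and then applying her mismatch filter. Next, she should take about ten bases from each side, on the strand matching the spacer, remove redundant targets, and plot the two flanks separately. A credible motif will directly adjoin the protospacer's 5′ end and draw support from several independent spacers. Thirteen spacers may yield few targets, and any motif remains provisional until an interference assay confirms it.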